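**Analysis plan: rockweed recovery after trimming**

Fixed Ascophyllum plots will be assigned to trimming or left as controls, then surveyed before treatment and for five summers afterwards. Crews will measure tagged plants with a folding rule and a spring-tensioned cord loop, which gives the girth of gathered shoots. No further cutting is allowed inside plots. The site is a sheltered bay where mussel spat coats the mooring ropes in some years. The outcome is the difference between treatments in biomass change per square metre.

Spat on the moorings signals that mussels could also colonise the canopy. A loop at the widest point would enclose them however well its tension is controlled, and unequal fouling of trimmed and control plants would distort the treatment effect. Separating shoots joined by byssus would amount to further trimming.

From baseline onward, crews will therefore place the loop 2–3 cm above the holdfast on plants over 10 cm, recording circumference c, length L and fouling. Canopies will stay undisturbed. Plants of 2–10 cm will be modelled from length, and smaller ones counted.

About 200 outside plants, including trimmed ones, will be measured identically, harvested, cleaned and weighed. We will fit ln(mass) = a + b ln(L × c), checking whether trimming changes the relationship. Bias-corrected predictions will be summed and divided by area, with plots as replicates.

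We will retain the basal measurement even if maximum girth calibrates better. Because the fouling error has not been quantified, we will examine it by measuring outside plants before and after mussel removal.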